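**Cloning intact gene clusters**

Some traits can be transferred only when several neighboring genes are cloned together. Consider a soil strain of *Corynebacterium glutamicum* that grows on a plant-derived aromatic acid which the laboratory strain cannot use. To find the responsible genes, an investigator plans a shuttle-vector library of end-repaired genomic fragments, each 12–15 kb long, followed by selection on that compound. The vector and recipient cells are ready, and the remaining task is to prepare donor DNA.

Most workers would begin with a bead mill. It opens these cells, but it can leave pieces of only 2–8 kb, and size selection cannot recover length that has been lost. The usual gentle alternative, a long soak in detergent, may leave the DNA trapped inside the sturdy envelope.

A useful answer comes from the yeast shelf. Zymolyase is known for attacking β-1,3-glucan, which this bacterium does not have. Commercial Zymolyase, however, is a mixture containing protease as well as glucanase. Together with detergents and DTT, it can liberate DNA of around 20 kb, even in 2% SDS and without lysozyme or proteinase K.

Grow the donor overnight to saturation in 25 ml of LB, and centrifuge for 5 minutes at 4,000 × g. Take up the cells in 2 ml of a solution containing SDS at 2% (w/v), Triton X-100 and Tween-80 at 2% (v/v) each, DTT at 5 mM, NaCl at 250 mM, EDTA at 2 mM and RNase A at 1 mg/ml. Include 30 units of Zymolyase 100T, equivalent to 0.3 mg at 100 units/mg.

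Warm the suspension to 50°C for 30 minutes. Although hotter than yeast practice, this treatment is meant to encourage proteolysis and should be retained. Follow it with 3 hours at 37°C, tilting the tube occasionally. Rising viscosity signals the release of long DNA. Purify by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, always inverting to mix and transferring with wide-bore tips.

Before end repair, quantify the DNA fluorometrically and inspect it on a low-percentage gel. Material smeared below 10 kb points to breakage or degradation, whereas scant DNA from a runny lysate points to unopened cells.

The procedure has little validation across strains, and the role of the protease remains an inference. Begin with every ingredient, do not assume that pure glucanase will serve, and test a new donor with and without Zymolyase. Libraries needing much larger inserts, such as fosmids, require their own pilot.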